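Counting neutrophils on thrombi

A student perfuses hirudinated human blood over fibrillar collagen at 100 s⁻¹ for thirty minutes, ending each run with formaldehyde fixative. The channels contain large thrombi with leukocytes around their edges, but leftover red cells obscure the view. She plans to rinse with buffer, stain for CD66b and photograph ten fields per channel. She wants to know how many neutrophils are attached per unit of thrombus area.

Replacing blood with buffer causes trouble when the measurement is the movement of living neutrophils around thrombi. Those cells slow down and lose their upstream preference once whole blood stops flowing, so they must be tracked during perfusion.

These cells are already fixed, and the measurement is an endpoint count. There is no migration left for a rinse to suppress. The student should wash gently, stain, count the CD66b-positive cells and divide by thrombus area in each field, treating every channel alike. Her plan is appropriate as it stands.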